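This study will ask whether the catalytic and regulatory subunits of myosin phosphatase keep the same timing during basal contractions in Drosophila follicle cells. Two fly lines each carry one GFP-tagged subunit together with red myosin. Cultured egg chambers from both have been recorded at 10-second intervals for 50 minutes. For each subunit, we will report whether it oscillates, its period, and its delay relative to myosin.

The primary readout will be intensity in a small square, fixed within each registered cell's brightest medial patch of time-averaged myosin. Whole-cell basal intensity will serve as the comparison. Phosphatase moves toward myosin within this plane, so even a junction-free mask covering most of the cell would offset enrichment with depletion.

After bleaching correction and normalization, local autocorrelation will provide periods and cross-correlation with myosin will provide delays. Local cycling with a constant total will be taken to suggest redistribution. Neither subunit will be called non-oscillatory until both scales have been examined.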